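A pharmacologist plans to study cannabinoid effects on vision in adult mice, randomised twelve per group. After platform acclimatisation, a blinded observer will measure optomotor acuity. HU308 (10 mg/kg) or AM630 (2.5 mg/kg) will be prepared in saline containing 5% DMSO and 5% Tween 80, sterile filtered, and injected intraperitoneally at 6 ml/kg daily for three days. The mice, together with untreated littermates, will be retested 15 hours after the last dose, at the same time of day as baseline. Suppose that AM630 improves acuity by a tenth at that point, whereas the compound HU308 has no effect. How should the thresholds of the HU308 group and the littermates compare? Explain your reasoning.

Your HU308 mice differ from their untreated littermates in receiving solvent, detergent and three injections, so even with an inactive compound, it is worth asking whether those could move the threshold.

A 25 g mouse receives 150 µl per dose, containing 7.5 µl each of DMSO and Tween 80, or roughly 0.3 g/kg of each. DMSO generally needs doses in the grams per kilogram range to depress movement appreciably, and any brief discomfort or sluggishness from this much Tween should have subsided well before 15 hours. DMSO can harm the retina at sufficient exposure, but one dose spread through body water gives only roughly 0.05%, with substantial clearance between doses. To rival the AM630 effect, the vehicle would have to cause a lasting shift of about 0.04 cycles per degree from a typical baseline near 0.4. That is unlikely in adults after three such doses.

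The injections also add handling stress, which could make mice less cooperative on the platform. However, three brief restraints followed by an overnight recovery are a small disturbance for acclimatised animals, and restlessness tends to lengthen testing more than it shifts this reflex's threshold. Retesting at the baseline hour takes care of daily variation. A vehicle group would formally separate these influences from drug action, but its absence gives you no reason to predict a difference.

You should expect the HU308 group and the untreated littermates to have essentially the same thresholds, both near their own baselines. For a typical pigmented strain, that means roughly 0.39 to 0.40 cycles per degree, compared with about 0.43 to 0.44 after AM630.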